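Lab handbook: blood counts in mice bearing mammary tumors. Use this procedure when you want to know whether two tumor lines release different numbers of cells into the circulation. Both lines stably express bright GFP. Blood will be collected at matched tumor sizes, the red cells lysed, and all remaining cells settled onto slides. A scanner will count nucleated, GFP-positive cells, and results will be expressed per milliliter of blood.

Most people would simply count the green cells, and here that is right. Trouble arises when a protocol uses CD45 to remove leukocytes, because some circulating tumor cells in patients carry CD45 and get thrown out with them. In this procedure, everything left after lysis goes onto the slide and GFP alone identifies the tumor cells. A cell would be counted with or without CD45, so a leukocyte lineage cocktail has nothing to rescue.

1. Collect anticoagulated blood by the same route in every mouse and record its volume. The sampling site can affect the count, and the volume is your denominator.

2. Lyse the red cells promptly and wash gently, with identical timing across groups. Uneven handling losses could look like a difference in shedding.

3. Add a nuclear stain and settle the whole suspension onto slides. Tumor cells are rare, so examining only a small portion adds sampling error.

4. Prepare blood from a tumor-free mouse in parallel. It reveals the autofluorescence that your GFP threshold must exceed.

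5. Spike a known number of cells from each line into separate portions of tumor-free blood and process them fully. This shows whether the two lines are recovered and detected equally well.

6. Scan every slide with the same exposure and threshold, so that a positive call means the same thing throughout.

7. Review the hits without knowing their group. Accept intact cells with GFP surrounding a nucleus, because fluorescent fragments would inflate the number. Record clusters separately, as their cells are hard to count individually.

8. Divide each count by the blood volume processed. Treat each mouse as one replicate, since slides from the same animal are not independent.

Proceed with GFP imaging as planned, and compare the lines by their tumor cells per milliliter.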